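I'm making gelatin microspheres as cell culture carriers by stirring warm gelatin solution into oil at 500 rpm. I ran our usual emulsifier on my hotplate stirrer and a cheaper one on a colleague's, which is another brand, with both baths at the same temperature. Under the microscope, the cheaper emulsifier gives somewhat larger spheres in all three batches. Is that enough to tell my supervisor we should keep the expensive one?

Not yet, because you also changed stirrers. Different models at identical settings can shift mean diameter by about a third. Your three batches would all share that bias, and arguing that the speeds must be close doesn't establish equal agitation. The evidence is limited and comes from another polymer, so test it directly. Make three batches with the cheaper emulsifier on your own stirrer, using your usual vessel and bar, and compare batch means within that machine. Until then, tell your supervisor that either the emulsifier or the stirrer could explain the difference.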